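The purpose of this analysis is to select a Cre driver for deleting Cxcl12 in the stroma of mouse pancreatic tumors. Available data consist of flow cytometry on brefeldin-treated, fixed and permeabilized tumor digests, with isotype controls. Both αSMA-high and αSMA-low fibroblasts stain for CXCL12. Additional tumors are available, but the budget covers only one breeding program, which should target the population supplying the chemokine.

Driver selection will wait until production is established, because deleting Cxcl12 in cells that merely capture it would leave the source intact. Permeabilized staining includes surface-bound chemokine, regardless of brefeldin treatment or clean isotypes.

We will stain matched aliquots either intact and cold before fixation, or after permeabilization. For each subset, we will subtract the respective backgrounds and approximate internal signal as total minus surface median intensity. Because internal protein can be endocytosed, we will also measure Cxcl12 by single-cell RNA sequencing. The driver will target a subset supported by both internal protein and transcript.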